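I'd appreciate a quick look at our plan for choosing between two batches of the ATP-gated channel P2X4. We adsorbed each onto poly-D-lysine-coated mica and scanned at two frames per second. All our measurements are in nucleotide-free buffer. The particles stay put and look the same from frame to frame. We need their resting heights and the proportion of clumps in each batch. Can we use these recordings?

Yes, you can use them as they are. Polylysine becomes a concern when you follow a ligand-triggered shape change, because firm attachment may delay or suppress it. You would then use loosely binding mica and average the moving particles. Here no ATP is present and you want resting dimensions, so unchanging particles are expected and immobility helps. Flatten each image, measure peak heights above the nearby background, and apply one size threshold for clumps to both batches. Sample several fields, counting each particle once however many frames it appears in.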